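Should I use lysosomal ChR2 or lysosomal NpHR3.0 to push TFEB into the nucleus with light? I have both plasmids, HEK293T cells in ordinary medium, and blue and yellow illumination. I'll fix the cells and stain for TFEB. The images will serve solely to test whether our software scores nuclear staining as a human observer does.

Opening a leak next to a running pump always makes me pause, since the pump can overcompensate. ChR2 conducts protons yet initially acidifies these lysosomes, probably by easing the voltage against V-ATPase. Someone wanting higher pH without inhibitors would need NpHR3.0 at 594 nm.

That acidification may well happen in your dishes, but it misleads only if a conclusion rests on the direction of the pH change. Yours rests on software and observer agreeing about the same pictures.

Use ChR2, which is known to drive TFEB into the nucleus, whereas that isn't established for NpHR3.0. Stimulate at 488 nm, keep some dishes dark for cytoplasmic examples, then fix and score. You need no pH measurement.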